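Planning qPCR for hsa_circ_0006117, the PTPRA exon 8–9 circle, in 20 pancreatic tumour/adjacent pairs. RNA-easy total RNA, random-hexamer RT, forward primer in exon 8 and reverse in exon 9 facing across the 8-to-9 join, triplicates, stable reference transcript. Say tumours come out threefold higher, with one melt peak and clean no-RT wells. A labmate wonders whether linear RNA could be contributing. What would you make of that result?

Your labmate is right. Exon 8 joins exon 9 in ordinary PTPRA mRNA as well as in the circle, and random hexamers will copy both. Your primers make an identical product from each, so you would still get one melt peak, and clean no-RT wells only argue against DNA contamination. The linear message could easily supply most of the signal.

Only the 9-to-8 back-splice distinguishes the circle. Use divergent primers across that junction, sequence the product, confirm RNase R resistance, and measure linear PTPRA separately using other exons. For now, the result would mean that tumours have threefold more exon 8–9 PTPRA RNA, while the circle itself could be up, unchanged or down.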